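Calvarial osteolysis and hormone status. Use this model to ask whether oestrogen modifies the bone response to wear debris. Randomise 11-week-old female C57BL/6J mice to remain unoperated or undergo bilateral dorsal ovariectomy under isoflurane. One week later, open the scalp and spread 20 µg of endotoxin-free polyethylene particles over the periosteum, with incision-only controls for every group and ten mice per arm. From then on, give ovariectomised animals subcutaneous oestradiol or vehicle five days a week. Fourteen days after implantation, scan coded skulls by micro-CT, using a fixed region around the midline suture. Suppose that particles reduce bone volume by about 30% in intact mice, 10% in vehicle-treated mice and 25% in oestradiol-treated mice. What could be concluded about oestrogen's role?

These results would indicate that oestrogen increases the bone loss provoked by polyethylene particles in this model. Removing the ovaries cuts the response to about a third, and oestradiol restores most of it, provided that the differences are large relative to the variation between animals.

The strongest evidence is the comparison between the two ovariectomised groups. They share the same surgery, injections and particle dose, so the rise from 10% to 25% can be assigned to oestradiol. The intact mice had no sham ovariectomy, which raises the possibility that recent surgery or repeated handling blunted the response in the others. However, the oestradiol-treated mice underwent both and still responded almost as strongly as intact mice, so those procedures cannot account for the pattern.

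Ovariectomy can itself reduce bone mass, but each hormonal group has its own incision-only control, so the percentages measure the additional effect of particles. Any baseline change in the skull over three weeks should also be far too small to create a threefold difference in percentage loss. Coded scans and a fixed region limit measurement bias, and endotoxin-free particles allow the response to be attributed to the polyethylene.

Analyse bone volume with a two-way model and test the interaction between particles and hormonal status, reporting absolute volumes and confidence intervals alongside the percentages. Do not interpret the gap between 25% and 30% as evidence for a second ovarian factor, since sampling variation or imperfect replacement could easily explain it.

The direction may seem surprising because oestrogen generally protects the skeleton, but it also modifies macrophage responses, and particle osteolysis is driven by local inflammation. Micro-CT measures the net change in bone, so osteoclast staining, formation markers and local cytokine assays would be the next steps in establishing how oestradiol acts.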